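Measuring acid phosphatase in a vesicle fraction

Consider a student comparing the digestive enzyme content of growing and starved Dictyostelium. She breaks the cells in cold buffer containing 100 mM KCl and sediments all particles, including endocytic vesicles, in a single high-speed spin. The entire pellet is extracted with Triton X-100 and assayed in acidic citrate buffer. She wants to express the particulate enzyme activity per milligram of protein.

The ordinary buffer is suitable. When vesicles must remain acidic, more than about 25 mM monovalent ions can cause aggregation and a proton loss that ATP may not undo, making low-salt HEPES/Tris with 210 mM sucrose preferable. Support for that precaution is uneven, so anyone measuring luminal pH should test it locally. Here, the spin collects clumped and single vesicles alike, detergent opens them, and citrate sets the reaction pH. The student should proceed, subtract a substrate blank, confirm that product forms linearly with time, and divide the rate by the protein assayed.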